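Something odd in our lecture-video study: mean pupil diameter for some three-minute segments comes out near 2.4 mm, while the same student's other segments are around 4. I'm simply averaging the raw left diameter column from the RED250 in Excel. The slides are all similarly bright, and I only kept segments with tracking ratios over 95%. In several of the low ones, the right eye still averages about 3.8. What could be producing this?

Most likely you are averaging in zeros, which the RED250 writes when it loses an eye. A 4 mm pupil with 40% zeros averages 2.4 mm. Your 95% cutoff can miss this because SMI's ratio doesn't count blinks as lost, and even long dropouts can be labelled as blinks.

1. Check a low segment with =COUNTIF(D:D,0)/COUNT(D:D), where D holds that segment's left diameters. About 0.4 confirms it. In the event labels, long or one-eyed "blinks" suggest tracking loss.

2. Recalculate every segment with =AVERAGEIF(D:D,">0"). Do both eyes, since the 3.8 may include blink zeros too.

3. If the mean stays low, plot both eyes over time. Abrupt drops in the left alone suggest a bad fit from the eyelid, lashes or glasses glare, so exclude those stretches.

For the final analysis, drop blink samples, values outside roughly 1.5 to 9 mm and about 100 ms either side of each gap. Screen each eye separately from the raw data, requiring perhaps 80% valid samples and no blink over 5 seconds. Where the left is poor, use the right for all of that student's segments, since switching eyes can introduce an offset. Exclude segments where both fail.

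At the next recording, check that both eyes stay tracked once the student settles, because leaning on a hand or turning slightly can hide one for minutes.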